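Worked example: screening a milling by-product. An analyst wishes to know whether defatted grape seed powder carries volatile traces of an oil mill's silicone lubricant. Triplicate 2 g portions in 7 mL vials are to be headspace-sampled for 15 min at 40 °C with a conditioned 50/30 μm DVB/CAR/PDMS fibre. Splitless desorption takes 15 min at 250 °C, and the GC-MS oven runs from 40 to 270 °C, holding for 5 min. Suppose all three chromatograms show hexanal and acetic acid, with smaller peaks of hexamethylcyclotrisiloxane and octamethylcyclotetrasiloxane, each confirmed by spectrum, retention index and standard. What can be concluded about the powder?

The tempting conclusion is that the powder carries silicone lubricant, since these two cyclic siloxanes, D3 and D4, can occur in silicone oils. If that proved wrong, where would I have slipped? The spectra, retention indices and standards establish what the compounds are, and the triplicates show that they recur. None tells me where they came from, and no blank is described.

So I work backwards from the detector. A siloxane column bleeds, though mostly as a rising baseline. Discrete peaks suggest material released upstream and focused on the cool column. The inlet septum can supply that, and so can the fibre, whose coating contains PDMS and spends 15 minutes at 250 °C during splitless desorption. D3 and D4 are characteristic breakdown products of PDMS, and conditioning reduces their release without ending it. A silicone-backed vial septum is another possible source. These need only produce small peaks to explain the whole observation, which they commonly do, and they would affect all three replicates alike.

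Could it be carryover from an earlier sample or the standards? That seems less likely, because such a long desorption should clear these volatile compounds, and carryover would usually decline across successive runs.

I would report hexanal and acetic acid as plausible powder volatiles, with hexanal consistent with oxidation of residual oil. The siloxanes most likely come from the apparatus, and the run neither demonstrates nor excludes lubricant contamination. To decide, I would intersperse empty vials with the same caps through the whole procedure, and analyse unexposed powder, the actual lubricant and powder spiked with it. The spike matters because a heavy silicone oil may release very little at 40 °C. Only a clear excess over the blanks, with a pattern matching the spiked powder, would implicate the lubricant.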